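Finding constructs on the wrong islands of a printed gene-delivery array, a hasty reader would blame insufficient washing. Yet rinsing around the time that cells are seeded can worsen the mixing, possibly because it carries vector or barely attached cells between islands.

Washing can also backfire in 293T cultures that produce vector when a repressing drug is removed. Rinsed cultures tend to yield less over several days than those simply drained and refilled, probably because the cell sheet loosens. Both procedures seem to ask more of an attachment than it can bear.

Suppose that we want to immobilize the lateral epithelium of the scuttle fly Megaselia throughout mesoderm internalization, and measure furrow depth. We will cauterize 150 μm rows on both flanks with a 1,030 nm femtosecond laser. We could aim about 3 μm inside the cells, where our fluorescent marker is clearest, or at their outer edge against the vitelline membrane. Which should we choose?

Either setting makes a bond whose real test comes afterwards. The epithelium is the attached layer, and the mesoderm supplies the force that rinsing supplied above. A bond that gave way would let the furrow deepen, making lateral movement seem less important than it is. In culture one can spare the layer by skipping the wash. An embryo will pull regardless, so we need the more durable bond.

Experience in Drosophila favours the second option. Focusing at the epithelium–membrane interface holds throughout invagination, while focusing just 2–5 μm deeper gives resistance followed by release, presumably through weaker fusion. Treat this as a starting point for Megaselia. Try about 200 mW at the back aperture and 40 ms exposures, refocusing to stay on the curved interface. Since both settings may look successful early on, judge them by kymographs spanning the whole of internalization, and verify each flank in every embryo.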